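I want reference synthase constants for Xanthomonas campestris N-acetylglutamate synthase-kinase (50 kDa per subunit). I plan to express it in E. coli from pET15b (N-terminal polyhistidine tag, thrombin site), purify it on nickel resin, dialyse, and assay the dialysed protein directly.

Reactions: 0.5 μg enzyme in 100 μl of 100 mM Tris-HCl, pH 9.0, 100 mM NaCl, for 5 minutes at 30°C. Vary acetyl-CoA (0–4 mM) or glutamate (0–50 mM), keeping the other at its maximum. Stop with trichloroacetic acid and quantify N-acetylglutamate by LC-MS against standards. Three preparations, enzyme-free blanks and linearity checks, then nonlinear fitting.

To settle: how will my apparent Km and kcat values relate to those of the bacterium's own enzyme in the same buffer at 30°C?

Each reaction contains 10 pmol of subunits, or 0.1 μM, far below any useful substrate concentration. Every 1 per second of turnover therefore yields 30 μM product in five minutes. As rough illustrations, 10 per second would consume 0.3 mM acetyl-CoA, about 8% of the highest concentration, whereas 50 per second would consume nearly 40%. Fractional depletion is greater at low acetyl-CoA and, together with accumulating CoA, could inflate the apparent Km. The planned linearity checks address this, provided they include the lowest substrate concentrations and the time or enzyme is reduced to keep conversion below about 10%.

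Acetyl-CoA also reacts chemically at pH 9, but hydrolysis and reaction with Tris take roughly hours or longer, against a five-minute assay. Losses from freshly mixed reactions should be a few percent at most. Enzyme-free blanks account for chemical acetylation of glutamate, and LC-MS does not mistake released CoA for product.

The remaining difference is the uncleaved tag, which adds about 20 residues, or 2 kDa. To shift the constants substantially, it would have to obstruct the active site or disturb folding or assembly. It is a flexible extension on the N-terminal kinase domain, whereas acetyl transfer occurs in the C-terminal domain, and its histidines are essentially uncharged at pH 9. An indirect effect is possible, but nothing here suggests a large one. Its mass changes the calculated kcat by only about 4% if ignored. Thrombin cleavage would allow a direct comparison but is not a prerequisite.

The apparent Km and kcat values should therefore be close to those of the bacterium's own enzyme under the same conditions. They should be reported for the tagged protein at pH 9.0 and 30°C, with the fixed cosubstrate concentration stated and kcat expressed per subunit, assuming fully active protein.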